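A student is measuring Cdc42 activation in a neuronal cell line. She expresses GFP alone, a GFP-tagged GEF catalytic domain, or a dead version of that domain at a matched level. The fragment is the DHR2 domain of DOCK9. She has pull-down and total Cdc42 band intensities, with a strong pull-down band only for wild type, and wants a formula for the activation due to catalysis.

Each pull-down band is proportional to the amount of Cdc42 in the lysate multiplied by the fraction bound to GTP. Dividing by the total band therefore gives a measure of that fraction, A. If the mutant leaves basal activity unchanged, then A(dead) = basal and A(wild type) = basal + catalysis.

That assumption can fail with Dbl-family fragments. Their DH domain is also where myosin II binds and inhibits them, so even a dead copy may free endogenous GEFs and lift the baseline. Reports of this are mixed, and anyone using a DH fragment should check it against the tag alone.

DOCK9, however, belongs to a different family and has no DH domain, so that source of extra activity does not enter the equation. Her mutant lane also looks like her GFP lane, giving no sign that it competes for some other inhibitor.

She can proceed normally. The catalytic contribution, in units of basal activity, is [A(wild type) − A(dead)]/A(GFP). She should calculate it within each independent transfection and report the mean and spread.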